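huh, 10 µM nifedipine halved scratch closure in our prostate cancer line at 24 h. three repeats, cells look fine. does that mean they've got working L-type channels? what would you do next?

Not on its own. The effect sounds reproducible, but 10 µM nifedipine can hit other targets, including potassium and T-type calcium channels, and slower proliferation also delays closure while the cells look healthy.

I'd next run 0.01 to 10 µM nifedipine, protected from light, alongside 10 µM diltiazem and matched DMSO. Use low serum and count cells in parallel. An effect at 1 µM or below that diltiazem reproduces would support L-type involvement, whereas one only at 10 µM could reflect another target or the less sensitive L-type channel CaV1.3. Add 1 µM TTA-A2, a selective T-type blocker, to check whether T-type channels contribute.

The direct test is Fluo-4 imaging with 50 mM KCl, looking for a rise that Bay K 8644 (1 µM) enhances and nifedipine blocks. Check CACNA1D and CACNA1C by qPCR too. CaV1.3 is often expressed in prostate cancer, so if it's there, knock it down and see whether the drug still works.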